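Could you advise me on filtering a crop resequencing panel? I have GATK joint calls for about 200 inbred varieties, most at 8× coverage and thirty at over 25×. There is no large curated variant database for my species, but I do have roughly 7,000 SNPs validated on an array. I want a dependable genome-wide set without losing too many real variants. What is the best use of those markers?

Use them for variant quality score recalibration (VQSR), but screen them in your own calls first. Validation does not guarantee that your reads map well at a marker. Badly called markers teach VQSR that artifacts look normal, and a 99.9% tranche must lower its threshold until almost all of them pass, bringing similar noise along.

1. Subset your raw calls to the array sites, keeping the annotations.
2. Reject sites with QD < 2, FS > 60, MQ < 40 or SOR > 3. Inspect the distributions and count what remains.
3. Supply that remainder as both training and truth, with a prior of 13, meaning about 95% confidence.
4. Recalibrate the complete raw callset on DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, then apply the 99.9% tranche.

Support for this approach is limited, so also run plain hard filtering and VQSR with unscreened markers. Set aside SNPs common to all three, and compare the rest with stringently filtered calls from your thirty deep samples. Blurred principal component clusters or faster linkage disequilibrium decay suggest noise and a need for stricter tranches.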